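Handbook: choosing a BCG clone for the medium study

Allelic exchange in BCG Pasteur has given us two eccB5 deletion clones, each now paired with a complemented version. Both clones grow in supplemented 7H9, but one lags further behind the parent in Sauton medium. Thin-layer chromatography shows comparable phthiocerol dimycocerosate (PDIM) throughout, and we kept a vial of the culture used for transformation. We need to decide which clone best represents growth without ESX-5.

Base the choice on a functional test of the envelope. Deleting a normally essential ESX-5 gene favors cells whose outer membranes already leak, and each clone could have its own fault despite making PDIM. Such faults are poorly documented and inferred for BCG from a related species, so check each clone directly.

1. Revive the saved parent, both clones and both complemented versions. Each pair shares a background, which lets you separate its effects from those of eccB5.
2. Try discs of 200 µg ampicillin with 25 µg clavulanic acid on the parent and a PDIM-negative control, using the overlay below. The dose comes from M. marinum and must distinguish these two in BCG. The inhibitor neutralizes beta-lactamase, so clearing mainly reflects access to the periplasm.
3. For overlays, bring cultures to OD600 1.0, dilute 1:10 in 0.5% agar held at 37°C, and dispense 10 ml onto 7H10. Plate all strains together, in triplicate or more, so that conditions match. Add the discs.
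4. Wait for full lawns, then convert diameters to areas with π × (diameter/2)². Use replicate spread and the control for scale, as there is no validated limit.
5. Look first for pairs in which both members are more sensitive than the parent. Sensitivity that outlasts the gene's return indicates a secondary defect. Confirm restored PE_PGRS secretion, because a nonfunctional construct could give the same pattern.
6. For such a pair, attribute the Sauton lag to eccB5 only as far as complementation corrects it. State that the background is permeable and could obscure uptake defects.
7. Prefer a pair that matches the parent, but verify gene inactivation, since its survival needs explaining. Passing leaves other mutations possible. Sensitivity confined to the deletion clone would, unexpectedly, implicate eccB5.
8. Back up ambiguous zones with ethidium bromide accumulation, because slow growth and peptidoglycan changes can mimic leakage.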